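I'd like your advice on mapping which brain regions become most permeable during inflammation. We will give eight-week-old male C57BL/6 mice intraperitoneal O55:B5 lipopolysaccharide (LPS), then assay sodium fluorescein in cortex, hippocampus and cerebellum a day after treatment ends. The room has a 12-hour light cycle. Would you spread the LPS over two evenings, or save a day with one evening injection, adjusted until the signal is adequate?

The words "adjusted until" assume that somewhere between ineffective and intolerable lies a dose that works. With a treatment that sickens the whole animal, the local change you want may only begin where survival starts to fail, and finer adjustment won't help.

Single LPS injections can behave this way in your mice, with hardly any extra fluorescein entry at 3 mg/kg, and deaths accompanying the leak at 5 mg/kg. Your map would then either show susceptible regions as resistant, or describe only the hardiest animals.

Take the two evenings. Inject 2 mg/kg an hour after lights-off, repeat at the same time next day, and give the tracer 24 hours after that. This can produce consistent leak with almost no losses, although why repetition helps is unknown. Not every laboratory sees the same thing, so first confirm survival and a clear difference from vehicle in a few mice. If the leak is weak, look at lighting, injection time and LPS handling before going above 2 mg/kg.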